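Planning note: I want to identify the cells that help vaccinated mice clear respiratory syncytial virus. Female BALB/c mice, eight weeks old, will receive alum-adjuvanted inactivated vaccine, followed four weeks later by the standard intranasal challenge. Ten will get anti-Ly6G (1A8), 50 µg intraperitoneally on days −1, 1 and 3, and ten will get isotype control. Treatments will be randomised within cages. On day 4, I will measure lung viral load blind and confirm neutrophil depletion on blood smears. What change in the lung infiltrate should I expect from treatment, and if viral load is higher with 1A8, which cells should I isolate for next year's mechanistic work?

You should expect far fewer lung neutrophils, but they may not be the only cells lost. Alum-adjuvanted inactivated RSV vaccine primes a strong Th2 response in BALB/c mice, so challenge can bring in eosinophils in numbers that rival or exceed the neutrophils. Eosinophils also have antiviral activity, making both plausible contributors to clearance.

The schedule itself is sound. Treatment begins almost four weeks after vaccination, too late to affect priming, and the five days from first dose to harvest leave little time for an anti-rat response to undermine depletion. Randomising within cages and reading blind deal with the obvious biases. Unlike anti-Gr-1, 1A8 does not recognise Ly6C, so monocytes and memory T cells should escape direct depletion.

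Its selectivity still depends on which cells carry Ly6G in these particular mice. My recollection is that a subset of mouse eosinophils expresses it under IL-5-rich, allergic conditions, although I cannot say how large that subset would be here. Your 50 µg dose, spread through a few millilitres of extracellular fluid, gives roughly 100 nM antibody and is renewed every two days. That should be ample to coat dimly expressing cells as well as bright ones. If eosinophils outnumbered neutrophils threefold, losing just a third of them would remove as many cells as complete neutrophil depletion. Smears showing that blood neutrophils have gone would not reveal that loss in the lung.

A higher viral load would therefore implicate a 1A8-sensitive population, with a real risk that you spend next year on neutrophils when eosinophils were responsible. Before choosing, obtain absolute lung counts of both in each arm on day 4, identifying eosinophils as Siglec-F-positive, CD11c-low cells and neutrophils without relying on Ly6G, which the injected antibody masks. If eosinophils are preserved, isolate neutrophils. If both fall, keep both as candidates until an eosinophil-selective depletion separates their contributions.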